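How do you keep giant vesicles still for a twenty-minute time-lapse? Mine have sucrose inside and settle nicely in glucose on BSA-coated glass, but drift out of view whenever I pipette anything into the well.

Tether them with biotin and streptavidin. Include 0.1 to 1 mol% biotin-PEG-lipid in the membrane. Coat the glass for 20 minutes with 1 mg/mL BSA, about a tenth of it biotinylated, rinse, add 0.05 mg/mL streptavidin for 10 minutes and rinse well. Give the vesicles 15 minutes to attach, and reduce the biotin if they flatten or burst.

Add no more than a tenth of the well volume, slowly and at the far wall. Match its osmolarity and temperature, and cover the well, since evaporation also drives drift.

For vesicles you've already made, try 0.25 to 0.5% low-melting agarose in your glucose solution, mixed in just before it sets. Small molecules diffuse through readily, but tethering is better for adding large particles or following shape changes.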